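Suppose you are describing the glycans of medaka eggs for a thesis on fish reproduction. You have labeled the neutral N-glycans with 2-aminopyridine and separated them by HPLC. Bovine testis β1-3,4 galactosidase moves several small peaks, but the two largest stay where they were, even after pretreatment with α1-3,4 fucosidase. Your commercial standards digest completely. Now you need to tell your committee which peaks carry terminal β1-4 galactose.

A quick "absent" beside those two peaks could erase the very sugar you are looking for. In zebrafish eggs, a second galactose can sit on the galactose of Lewis x. That Galβ1-4Gal cap withstands the bovine enzyme, and it shields the fucose too, so your pretreatment opens nothing. Your standards only show that ordinary substrates get cut. Whether medaka behaves likewise is something you must check, since these observations come from zebrafish.

So take both peaks to LC-MS and count hexoses. Allow three for the core and one per antenna. Anything left over might be a cap, although it might also be mannose. Then fragment the ions and look for an antenna piece with two hexoses, one HexNAc and one fucose. That supports a cap, but leaves its linkage open. For linkage, you need authentic standards, methylation analysis and NMR, or a β1-4-specific galactosidase that you have seen cut a known Galβ1-4Gal glycan.

Until such evidence settles the question, what you tell your committee is "resistant, unresolved."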